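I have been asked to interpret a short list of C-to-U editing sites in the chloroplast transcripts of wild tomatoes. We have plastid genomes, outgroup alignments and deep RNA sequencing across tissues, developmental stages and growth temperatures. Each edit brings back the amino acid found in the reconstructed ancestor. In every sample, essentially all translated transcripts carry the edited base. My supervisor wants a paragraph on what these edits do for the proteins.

My first reading is that they repair old mutations. When would that mislead me? It fails where partial editing supplies two proteins, as at many squid A-to-I sites. There, ancestry shows only that G was once tolerated, which a useful mixture also requires. I would then keep all sites, bound how many must prefer G if editability were worthless, and look for the implied substitutions. Labs disagree on those replacement rates, so I would also vary the species and the rule for calling ancestral editing.

Here, though, the translated transcripts are fully edited in every tissue, stage and temperature. The plant makes one protein, the same one that a genomic T would encode. There is no mixture or switch for selection to preserve, so the usual reading fits.

I will translate each genomic and edited codon, list both residues beside the ancestral one, and add the editing level, calculated as edited reads over total reads. My paragraph will describe these edits as compensatory at the protein level.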